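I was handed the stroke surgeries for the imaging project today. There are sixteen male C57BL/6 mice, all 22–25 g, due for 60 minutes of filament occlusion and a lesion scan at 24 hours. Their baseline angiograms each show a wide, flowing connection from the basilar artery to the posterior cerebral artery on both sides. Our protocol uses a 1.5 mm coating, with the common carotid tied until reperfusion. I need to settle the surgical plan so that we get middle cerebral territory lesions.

The carotid tie deserves a moment's thought. It causes trouble when the posterior cerebral artery lacks its basilar connection and depends on carotid flow, as in about half of unselected C57BL/6 mice. The hippocampus and thalamus can then infarct, roughly doubling the lesion. For such animals I would keep the carotid open, temporarily tie the pterygopalatine artery, and use a short coating.

Every mouse here has a demonstrated basilar supply, though, so that dependence is absent. I will follow our protocol. I will tie the common carotid, insert the filament through the external carotid stump, and advance until Doppler flow drops sharply, looking for a fall of over 80%. At 60 minutes I will withdraw it, close the stump, and release the carotid. Our coating is already short, so it is unlikely to cover the posterior artery's origin.

Laboratories report mixed results on how these surgical choices affect posterior injury, so I will check the hippocampus and thalamus during the routine scan reading. The surgeries can go ahead as written.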